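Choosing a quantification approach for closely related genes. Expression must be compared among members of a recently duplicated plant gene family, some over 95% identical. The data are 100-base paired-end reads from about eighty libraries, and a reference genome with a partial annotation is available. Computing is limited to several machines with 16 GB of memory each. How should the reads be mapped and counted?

I'd use Salmon, which apportions ambiguous reads statistically, whereas counting only unique reads penalises the most similar copies. Run it with -l A, --gcBias and --numGibbsSamples 30. Include the genome as a decoy if the index fits in 16 GB, and otherwise use only regions resembling transcripts.

Fix the family's annotation first, because reads from a missing copy get credited to its relatives. Search the genome with known family proteins using miniprot, align representative libraries with HISAT2 using --dta, and assemble with StringTie. Inspect the models by hand, especially the UTRs, which often distinguish copies best. Then quantify all eighty libraries against the whole updated transcriptome.

Summarise to genes with tximport, using TPM to compare members and counts to test between conditions. At 95% identity, most pairs will cover several differences, but near 99% many may cover none. Simulate reads at known abundances to see which copies you can recover, and report them as a group if they can't be separated or their Gibbs estimates are strongly anticorrelated.

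Unique HISAT2 alignments over diagnostic positions make a good cross-check. If your cultivar differs from the reference, verify those positions first, and confirm key comparisons with copy-specific qPCR.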